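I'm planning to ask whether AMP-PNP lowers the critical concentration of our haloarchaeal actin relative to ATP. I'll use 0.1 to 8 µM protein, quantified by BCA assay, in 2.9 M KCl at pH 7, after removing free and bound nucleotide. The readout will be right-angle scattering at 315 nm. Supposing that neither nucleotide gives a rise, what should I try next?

Many people would blame ADP carried over from purification, but you are stripping that out. My question would be whether everything that does the thing you care about also does the thing you detect. If detection takes something extra, the positives that lack it are counted as negatives. Virologists meet this with foamy virus, where reporters that need the viral activator Tas can miss most infected cells, probably because those genomes are silent or defective. A marker driven independently reveals them.

For you, assembly corresponds to infection, and making a strong scatterer is the extra. Flat curves could persuade you that both thresholds exceed 8 µM when both are far below it.

Indeed, a haloarchaeal actin can sediment with ATP in this salt while giving no detectable scattering. First spin a three-hour, 37 °C reaction at about 436,000 × g for 30 minutes to establish assembly. Then repeat your top concentration with 17.6% PEG 8000, which probably collects filaments into brighter bundles. Check for KCl crystals, and adjust the PEG until 3 mM MgATP gives a clear signal while ADP stays near background. Read both series as three-hour endpoints against PEG blanks. The breakpoints should come close to PEG-free pelleting values, but crowding can shift them, so compare the methods for each nucleotide and call the values apparent.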